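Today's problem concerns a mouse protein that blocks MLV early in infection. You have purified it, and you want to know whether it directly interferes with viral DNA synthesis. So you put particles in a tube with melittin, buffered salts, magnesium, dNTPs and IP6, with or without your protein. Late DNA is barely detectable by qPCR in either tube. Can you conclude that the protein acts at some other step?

You cannot, because your control had hardly any activity to inhibit. Cytoplasm contains millimolar ribonucleotides, and permeabilized MLV needs them to make DNA efficiently. Nobody yet knows why. Put 6.7 mM neutralized ATP or CTP into both tubes, and hold IP6 at 40 µM.

You might think any core stabilizer would do. Yet GTP, UTP and high IP6 all hold cores together without bringing full synthesis back. A stable core can be an idle one.

Buffers may differ here, so first show that the addition raises late DNA in yours. Then test your protein.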